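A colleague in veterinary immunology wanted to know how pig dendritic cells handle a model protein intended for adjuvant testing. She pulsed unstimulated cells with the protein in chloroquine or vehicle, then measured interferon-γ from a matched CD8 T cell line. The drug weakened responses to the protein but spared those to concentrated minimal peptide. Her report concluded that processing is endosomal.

The conclusion is premature. Chloroquine can lower surface MHC-I without disturbing a concentrated peptide control. The evidence is sparse and comes from human cells, so she should stain the restricting swine class I molecule after identical treatment. For each animal, she should divide background-subtracted drug fluorescence by the corresponding vehicle value. A decline leaves processing and MHC-I availability inseparable. She should then assign routes using proteasome and cathepsin inhibitors that preserve MHC-I and viability, both with and without LPS given alongside the protein, because TLR4 stimulation may introduce proteasome dependence.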